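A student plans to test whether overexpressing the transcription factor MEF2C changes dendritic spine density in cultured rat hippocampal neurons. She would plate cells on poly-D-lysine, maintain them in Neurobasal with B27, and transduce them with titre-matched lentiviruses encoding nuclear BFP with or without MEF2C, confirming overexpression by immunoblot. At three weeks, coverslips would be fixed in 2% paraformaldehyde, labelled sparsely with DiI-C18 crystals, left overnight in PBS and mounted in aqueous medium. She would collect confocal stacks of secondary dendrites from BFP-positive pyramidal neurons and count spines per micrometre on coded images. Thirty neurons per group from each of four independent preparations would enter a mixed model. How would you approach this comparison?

We can check this by following the two labels from the living neuron to the image. DiI outlines spines by diffusing through continuous lipid membrane, so it needs that membrane to survive processing. Cultured hippocampal neurons lightly fixed in 2% paraformaldehyde meet that requirement. Detergents or solvent-based mounting could extract or spread the dye, but she uses PBS and an aqueous mount. Overnight diffusion is reasonable for dendrites in a monolayer.

Identifying transduced cells would cause trouble if it required permeabilization and antibody staining. Here, BFP should remain fluorescent after mild fixation, and overexpression is confirmed separately by immunoblot. The blue nuclear signal is also well separated from DiI in both colour and position. Because DiI supplies the outline, differences in reporter brightness between the viruses should not make spines easier to see in one group. Sparse labelling lets us trace each dendrite back to its own nucleus.

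Next we ask whether the cultures can show the effect. Three weeks in Neurobasal with B27 normally gives spiny pyramidal neurons, with room for density to rise or fall. MEF2C is regulated by activity, but cultures of this age are usually spontaneously active, so added stimulation is unnecessary for this question. The titre-matched control reasonably covers viral exposure. Confocal imaging will miss some very small or closely spaced spines, which limits fine shape measurements more than a comparison of density. Finally, the mixed model can account for neurons sharing a preparation.

None of these risks looks large enough to justify altering the design, and I am fairly confident it will give an interpretable comparison of spine density at three weeks. She should go ahead as planned.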